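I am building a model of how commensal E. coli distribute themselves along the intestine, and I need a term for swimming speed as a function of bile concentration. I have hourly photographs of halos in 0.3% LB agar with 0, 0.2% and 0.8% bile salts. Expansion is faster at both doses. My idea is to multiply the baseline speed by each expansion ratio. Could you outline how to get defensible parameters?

Keep those ratios out of the model for now. Bile salts at levels as low as 0.1% can make 0.3% agar softer, which could account for your entire increase or even mask slower swimming. Support for this is qualitative and rests on one preparation, so the following plan is precautionary and has not been validated.

1. Obtain the speed parameter in liquid. Grow and film cells at each bile concentration, keeping bile present throughout. Record the motile fraction and calculate speed as path length divided by elapsed time. This matters most, because exposure continues and no gel is involved.

2. Check your plates without cells. Pour a bile-free control at 3.0 g agar per litre and, for each dose, gels at 3.0, 3.5, 4.0 and 4.5 g per litre. At assay temperature, compare how deeply identical small beads sink in a set time. If bile leaves firmness unchanged, you need no agar adjustment.

3. Repeat the assay with the formulations nearest the control in firmness. Never match on halo size, since that cancels the effect you want. Include neighbouring agar concentrations with and without bile, because equally firm gels can have different pores.

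4. Test pre-exposed cells separately. Harvest each culture at mid-log, wash gently, inoculate identical bile-free plates without delay, and take early readings. All cells now face the same gel, but their response may wear off. Finding no difference would not overrule the films.

5. Plot expansion rate against measured firmness. If all media share a curve, softening could explain your photographs. Separation at comparable firmness supports a cellular response, especially if growth rates are similar and the films agree.

Fit your bile term to the liquid measurements. Until you have them, describe the photographs as showing faster spreading of undetermined cause.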